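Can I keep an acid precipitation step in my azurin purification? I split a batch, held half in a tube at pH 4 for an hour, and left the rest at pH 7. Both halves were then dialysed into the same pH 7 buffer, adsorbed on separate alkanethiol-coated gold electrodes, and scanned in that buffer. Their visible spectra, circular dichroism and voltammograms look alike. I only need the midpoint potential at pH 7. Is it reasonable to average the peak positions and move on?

Yes. Acid deserves special suspicion when a protein experiences it while sitting on an electrode. In that setting, even a protein that remains folded in acidic solution can lose its wave permanently, probably through a structural change on the surface, and you would have to find the safe range for that protein and coating. Your azurin met the acid in a tube and was back at pH 7 before it touched the electrode. Acid and surface never acted together, so the ordinary comparison answers your question.

Here is how I would finish.

1. Confirm that both dialysed samples really are at pH 7. Compare their ratios of blue-band absorbance to absorbance at 280 nm, with both fully oxidized, as a routine check on copper content and purity.

2. Record a blank on a coated electrode without protein, using the same buffer and potential window. Use it to guide your subtraction of the charging background.

3. Scan each film at several rates. Peak current should be proportional to scan rate for an adsorbed couple. Take your potentials from scans slow enough that the peak separation is small and steady.

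4. Calculate the midpoint as Em = (Epa + Epc)/2, where Epa and Epc are the anodic and cathodic peak potentials. To quote it against the standard hydrogen electrode, add your reference electrode's potential on that scale.

5. Repeat with a few independently prepared films from each half. Compare the difference between the two means with the scatter among films. Peak areas will vary somewhat with coverage, so a modest difference in area alone does not indicate damage.

If the midpoints agree within that scatter, keep the precipitation step and report the value along with the buffer, temperature and monolayer. There is no reason to map the acid tolerance of films that will only ever be used at pH 7.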